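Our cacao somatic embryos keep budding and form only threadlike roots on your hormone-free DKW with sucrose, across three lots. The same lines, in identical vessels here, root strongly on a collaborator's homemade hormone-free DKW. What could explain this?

The likeliest explanation is that the two media differ in composition as prepared, despite sharing the DKW name. Three lots behaving alike argues against a single bad batch. I'd check these in order:

- Ask which sugar your collaborator uses, since cacao conversion media often use glucose with less sucrose. In black pepper, sucrose can keep embryos budding with weak roots, while glucose favours thick taproots. Cacao may respond differently, so test it.
- The recipes may differ in salt strength or supplements, such as extra potassium nitrate. Compare ingredients per litre, including salt hydrates, and check that sucrose isn't being added to a powder already containing it.
- Gel or preparation may differ, changing water and nutrient availability. Match the gelling agent, water, autoclave cycle and pH after autoclaving, and ask whether your collaborator adds charcoal, which adsorbs carried-over hormones.
- Our medium could contain unintended growth regulator activity. Continued budding with weak roots would fit a cytokinin effect, and lots can share a raw material, although symptoms alone cannot establish that.

Split embryos of one line and stage between our medium, your collaborator's, and a homemade copy of our formula, all prepared together with the same gel and water. Include ours with 1 g/L activated charcoal, and a second copy with glucose replacing all the sucrose gram for gram. Score budding, root thickness and branching. If the sucrose copy also fails, suspect the recipe. If glucose fixes it, check survival after potting, then switch for conversion only. If only ours fails and charcoal rescues it, suspect an organic contaminant.

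Meanwhile, move valuable embryos to your collaborator's medium. Send us the lot numbers and both recipes, and keep unopened material for growth regulator analysis.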